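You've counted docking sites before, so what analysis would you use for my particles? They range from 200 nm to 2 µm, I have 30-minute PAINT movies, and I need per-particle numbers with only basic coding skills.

I'd use qPAINT in Picasso, which is free and needs no coding. It counts sites from how often imagers bind, so you don't need to resolve them individually. The number of sites is the mean dark time of a single site divided by that of the particle.

Fit your movies in Localize, then correct drift in Render and pick isolated particles, one size class at a time. Link localizations into binding events, allowing gaps of one or two frames so that flicker isn't counted as rebinding. Calibrate the influx rate (on-rate times imager concentration) using origami with a known number of the same docking sites, in the same buffer and at the same temperature. Export the pick properties to a spreadsheet, and subtract the apparent count on particles without docking strands. Report the result as origami-equivalent accessible sites, which can be far below nominal binding capacity. Without a calibration, report relative counts.

Check a few intensity traces first, because overlapping events cause undercounting. Aim for particles that are bright less than about 10% of the time, with at least 100 events each for roughly 10% counting precision. At a typical on-rate of 10⁶ per molar per second, 1,000 sites at 100 pM give one event every 10 seconds, or 180 per movie. Your sizes span a hundredfold in area, so the largest may need much less imager. Halving the concentration should halve the event rate.

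TIRF also sees only the bottom 100 to 200 nm or so. For large particles, report sites per observed area, or multiply that density by the total surface area and label it an extrapolation. Whole-particle counts need inclined (HILO) illumination and an astigmatic lens.

If your existing movies show simultaneous but spatially separate spots, skip dark times and count linked events per particle. Sites are roughly events divided by (influx rate × movie duration), which you can do in a spreadsheet. Simulating different site numbers to match each event count refines this. If the spots merge, reacquire with less imager. Direct cluster counting is better only when sites are sparse enough to resolve, while flow cytometry with a labeled complementary strand and calibration beads checks loading on the larger particles, though it can include strands that imagers can't use.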